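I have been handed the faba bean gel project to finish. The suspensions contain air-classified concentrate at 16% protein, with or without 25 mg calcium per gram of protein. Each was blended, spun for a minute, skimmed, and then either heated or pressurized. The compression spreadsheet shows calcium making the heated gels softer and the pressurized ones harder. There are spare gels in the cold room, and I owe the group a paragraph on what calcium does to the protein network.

I can't infer a weaker network from hardness alone. Calcium may have gelled the suspension enough to hold air through that spin. Heat would merge the bubbles into voids, whereas pressure would shrink them. I'll photograph cut faces from every treatment and measure the storage modulus, G′, at 1 rad/s within the linear strain range, since voids generally affect it less than fracture. If G′ holds while hardness falls and holes grow, I'll suspect defects. If both fall and the faces are solid, I can propose a weaker network.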